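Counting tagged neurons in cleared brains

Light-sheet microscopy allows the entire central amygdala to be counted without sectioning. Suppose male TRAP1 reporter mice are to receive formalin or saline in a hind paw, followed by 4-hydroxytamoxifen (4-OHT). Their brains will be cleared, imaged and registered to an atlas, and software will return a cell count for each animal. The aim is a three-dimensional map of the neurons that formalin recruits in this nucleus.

The customary schedule gives 4-OHT about two hours after the stimulus to match peak Fos. Its flaw is that saline injected into the paw also raises central amygdala labeling at that delay. The map then risks including cells that respond to any injection. Better optics and stricter detection cannot identify these cells, because they carry the same permanent reporter as the rest. Subtracting the saline mean adjusts a total but does not reveal which individual neurons to remove.

The separation has to be made on the day of labeling. With a five-hour delay, saline labeling lies near the unstimulated baseline, while formalin labeling remains well above it, probably because the amygdala stays active as sensitization develops.

Inject the paws at 9:00 and give both groups 4-OHT at 14:00. One workable dose is 50 mg/kg intraperitoneally, freshly prepared at 5 mg/mL in saline with 5% DMSO and 5% Tween-80. Clear and image all brains alike, then compare formalin with saline using each mouse as one replicate.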